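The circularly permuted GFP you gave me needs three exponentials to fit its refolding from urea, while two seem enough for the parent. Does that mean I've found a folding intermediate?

Not by itself. A third exponential shows at most another kinetic process. That could be an intermediate, but it could also be a separate population of unfolded molecules, chromophore maturation, aggregation or drift. My first suspect for a real extra phase lasting minutes would be proline isomerisation, which already slows GFP folding, and whose effects can change when the termini move.

First make sure the phase is real. Fit at least three replicates of each protein globally, with shared rates and free amplitudes, using the same window and similar signal-to-noise. I would believe it if two exponentials leave the same residual pattern every time, and the third has a reproducible amplitude and a rate at least threefold from its neighbours. Run native permutant in the same final urea to exclude drift. The parent may also have three phases, with two too close to resolve.

Then vary protein concentration tenfold, say from 30 to 300 nM. Changing rates or relative amplitudes point to aggregation or association, in which case work more dilute. Check a gel and a size-exclusion profile too, since clipped or oligomeric material can add a phase.

If the extra phase is small and takes tens of minutes or longer, the preparation may contain immature protein that refolds and only then makes its chromophore. Denature the permutant with 5 mM dithionite to reduce the chromophore, dilute 100-fold into aerated buffer and follow reoxidation for several hours. If that rate matches your extra phase, it is probably maturation, so keep it in the fit but exclude it from the folding fractions.

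Otherwise, the most informative next experiment is a double jump. Unfold for just long enough to lose fluorescence, refold immediately, and compare with prolonged unfolding under the same conditions. You will probably need acid, around pH 2, because GFP unfolds slowly in urea. A phase that grows with time spent unfolded suggests proline isomerisation. Acceleration by cyclophilin supports that, although no effect doesn't exclude it.

For positive evidence of an intermediate, look for a lag in green fluorescence, far-UV CD recovering ahead of it, or a rollover in log rate at low urea that is independent of protein concentration. Interrupted refolding can then measure when native molecules appear and help establish whether the intermediate is on the pathway. Until then, describe it as an additional kinetic phase.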